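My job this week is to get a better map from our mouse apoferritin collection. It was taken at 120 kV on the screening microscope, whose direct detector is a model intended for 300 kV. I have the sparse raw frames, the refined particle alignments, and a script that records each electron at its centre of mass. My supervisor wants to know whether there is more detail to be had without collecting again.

The script is where I should look first. With this sensor at 120 kV, something like a quarter of the hits may cover five or more pixels. Centre of mass sounds like the most precise choice for them, since it uses all the charge. Yet some of that charge is probably a backscatter tail, which leads the estimate astray while the brightest pixel stays near the entry point.

Switching those hits to their brightest pixels would help. Keeping their footprints should help more, because an uncertain position then adds less high-frequency noise. So after gain correction, thresholding and grouping, I'll branch on the pixel count N. Below five, the sub-pixel centroid stays. Otherwise each pixel gets 1/N, so an eight-pixel hit becomes eight eighths.

I can't assume that the boundary or ranking holds on every camera. I'll check both with half-maps for each hit size, matching counts, particles and alignments.

With the old alignments, I expect only a slight resolution gain overall. I'll rerun everything from motion correction before answering, so that alignment can benefit too.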